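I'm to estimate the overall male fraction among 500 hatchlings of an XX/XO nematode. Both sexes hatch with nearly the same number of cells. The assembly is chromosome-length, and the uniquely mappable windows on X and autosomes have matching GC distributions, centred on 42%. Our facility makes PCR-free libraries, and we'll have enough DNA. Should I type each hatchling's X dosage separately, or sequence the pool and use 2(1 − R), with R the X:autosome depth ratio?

Most people would worry that one sex contributes more DNA, but the similar cell numbers dispose of that.

I would be reading proportions from recovered fragments, and any class that comes through poorly looks rarer than it is. That can invent males in Strongyloides ratti, where amplified female libraries may give a ratio near 0.68, probably because the X is AT-richer. Labs' results are mixed, so with that material I'd check a female baseline first.

But such a bias needs a difference between the chromosomes and a step that selects on it. My windows match in composition and are all uniquely mappable, and there is no library PCR. Any remaining GC preference should affect X and autosomes alike. Five hundred separate assays would buy me little, so I'll sequence the pool and use 2(1 − R) as it stands.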